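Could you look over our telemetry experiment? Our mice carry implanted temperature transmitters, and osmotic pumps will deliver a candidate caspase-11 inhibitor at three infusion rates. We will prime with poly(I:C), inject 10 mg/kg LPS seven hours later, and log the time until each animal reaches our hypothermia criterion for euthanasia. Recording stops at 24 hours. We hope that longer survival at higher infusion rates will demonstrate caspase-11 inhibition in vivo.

Recalibrate the challenge before implanting pumps. At 10 mg/kg, fatal shock can require TLR4 despite priming, so a TLR4 blocker could produce the same graded protection on your transmitters.

1. Give wild-type, *Tlr4*−/− and *Casp11*−/− mice 10 mg/kg poly(I:C) intraperitoneally. After seven hours, inject ultrapure O111:B4 LPS in PBS by that route, bracketing 25 mg/kg. That figure rests on one colony, so yours may differ.

2. Adopt the lowest dose that reliably brings *Tlr4*−/− mice to your euthanasia criterion, provided *Casp11*−/− mice still fare better. Expect only about a quarter of the latter to survive, and resist easing the dose to save more. If no dose satisfies both requirements, this endpoint cannot isolate caspase-11.

3. Record beyond 48 hours, since animals without TLR4 can take two days to decline.

4. Infuse compound or vehicle in both wild-type and *Tlr4*−/− mice, sizing groups for a log-rank test from your pilot times.

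Benefit in animals lacking TLR4 is your key evidence. Pair it with an enzyme assay, because blocking gasdermin D could also protect them.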